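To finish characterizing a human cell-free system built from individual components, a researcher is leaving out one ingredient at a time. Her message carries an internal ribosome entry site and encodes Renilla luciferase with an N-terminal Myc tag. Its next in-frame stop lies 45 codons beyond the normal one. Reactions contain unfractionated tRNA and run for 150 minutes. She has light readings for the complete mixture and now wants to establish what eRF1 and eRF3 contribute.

Start from what produces the signal. Light is proportional to the sum, over all protein species, of amount multiplied by specific activity. Removing release factors lowers that sum only if it reduces one of those quantities.

An unattended stop codon need not hold a ribosome for hours. A mismatched aminoacyl-tRNA can apparently be accepted, and the resulting longer enzyme may work. The sum can thus barely change even though normal termination has failed.

Mass does change. Here, 45 codons × 0.11 kDa gives about 5 kDa extra, or more if ribosomes continue toward the transcript end. The test follows from this.

1. Run complete reactions, reactions lacking both release factors, and an eEF2 omission to show true loss of synthesis.
2. Divide each between luminometry and a Myc blot resolving 5 kDa.
3. Search whole lanes for larger products, allowing for some normally sized protein.
4. Digest an aliquot with RNase A. A persisting shift suggests extension, while a vanishing one indicates peptidyl-tRNA.

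Not every laboratory sees this pattern, so let your own paired measurements decide.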